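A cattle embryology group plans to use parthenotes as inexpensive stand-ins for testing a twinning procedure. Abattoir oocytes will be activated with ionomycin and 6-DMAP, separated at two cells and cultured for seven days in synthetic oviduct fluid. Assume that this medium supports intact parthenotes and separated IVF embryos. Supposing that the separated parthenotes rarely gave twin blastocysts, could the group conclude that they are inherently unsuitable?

The medium's credentials come from two cases, each differing from the test case in one respect. Passing two such tests does not amount to passing the combined one. A requirement may emerge only when both changes are present, and failure to meet it then looks like a defect of the material.

Here the changes are activation without sperm and separation of the blastomeres. If the medium is inadequate for the two together, the group would underestimate what its parthenotes can do and discard a useful model. There is a precedent in mice, where separated parthenote blastomeres can largely fail in KSOM(aa) although intact parthenotes and split fertilized embryos reach blastocyst. That evidence is limited and the cause unknown, so it justifies a check in cattle without predicting the outcome.

The result would establish only poor development under the conditions used. In mice, one starts with a commercial single-step human IVF medium, such as SAGE 1-Step, and compares media on split parthenotes themselves. The cattle group should borrow that comparison, choosing candidates suitable for bovine embryos. It should allocate at least 25 split parthenotes to each of two or more media from shared activations, retain both controls, and count pairs giving two blastocysts. Success in any medium would refute inherent unsuitability, and that medium's measured yield should set the size of the main experiment.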